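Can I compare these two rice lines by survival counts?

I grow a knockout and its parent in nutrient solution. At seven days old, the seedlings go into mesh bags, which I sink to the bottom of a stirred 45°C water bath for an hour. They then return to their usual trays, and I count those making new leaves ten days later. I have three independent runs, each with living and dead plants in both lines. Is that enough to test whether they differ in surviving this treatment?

Best answer: Compare the proportions surviving within each run, then report the average difference and its confidence interval, with runs as replicates.

Survival needs more interpretation when seedlings spend days in hot, unsaturated air. Shoots can then dry out fatally even with their roots in solution, and a second, nearly saturated treatment helps reveal how much tolerance comes from retaining water. Your plants were heated entirely underwater, so their leaves could not lose water to the air. You need no humidity comparison. Describe the outcome as survival after brief heat shock.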